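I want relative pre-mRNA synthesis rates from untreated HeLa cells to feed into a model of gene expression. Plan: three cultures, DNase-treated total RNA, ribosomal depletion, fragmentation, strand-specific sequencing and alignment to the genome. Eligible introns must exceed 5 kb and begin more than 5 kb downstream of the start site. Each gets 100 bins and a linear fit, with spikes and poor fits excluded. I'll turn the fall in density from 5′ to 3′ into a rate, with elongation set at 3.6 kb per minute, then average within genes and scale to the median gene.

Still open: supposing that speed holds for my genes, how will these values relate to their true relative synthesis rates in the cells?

Total RNA contains intron sequence from growing transcripts, completed but unspliced introns and excised lariats, so intron abundance depends on processing speed as well as synthesis. Does that contaminate the slope?

A position near the 5′ end is made earlier than one near the 3′ end and so exists for longer, by the distance between them divided by the elongation speed. The subsequent wait for splicing is shared by every position in the intron. It raises the whole profile without tilting it, as does the wait before a lariat is rapidly digested. Slow processing therefore makes the slope harder to measure but does not change its expected value. Recursive splicing or embedded transcripts can break the linear pattern, and excluding spikes and poor fits should remove the conspicuous cases.

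At steady state, the fall in density per kb is proportional to synthesis rate divided by elongation speed. Each bin spans one hundredth of its intron, so the fitted fall across all 100 bins is divided by intron length, then multiplied by 3.6 kb per minute. The remaining unknown, reads per molecule, is approximately shared among genes and cancels on scaling to the median, as does the common speed.

The values should therefore track true relative synthesis rates, with a value of 2 meaning about twice the pre-mRNA output of the median measured gene. Scatter will be greatest for weakly expressed genes with few or short eligible introns.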